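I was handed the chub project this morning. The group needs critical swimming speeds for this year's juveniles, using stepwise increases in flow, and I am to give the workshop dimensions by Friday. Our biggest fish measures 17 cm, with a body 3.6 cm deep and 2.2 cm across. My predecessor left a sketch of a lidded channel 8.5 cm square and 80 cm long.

Treating the body as an ellipse, I get π × 3.6 × 2.2 / 4 = 6.2 cm², nearly 9% of that channel. It passes the conventional 10% rule and the tail would clear the walls, yet confinement could still cost a fifth to a quarter of the speed. Could I correct afterwards? The solid-blocking formula would restore only about a fifth of what was lost. So I'll design for 2% blockage: √(6.2/0.02) rounds up to an 18 cm side. My fallback is 12 cm, which stays under 5%, though I can't assume that is unbiased.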